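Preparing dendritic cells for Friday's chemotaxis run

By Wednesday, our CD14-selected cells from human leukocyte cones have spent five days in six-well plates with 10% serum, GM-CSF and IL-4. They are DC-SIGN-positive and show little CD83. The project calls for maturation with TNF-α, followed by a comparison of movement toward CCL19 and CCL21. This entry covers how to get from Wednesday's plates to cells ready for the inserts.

Most newcomers would spike TNF-α straight into the wells. Doing so leaves IL-4 present, which blunts CCR7 induction and can nearly halve directed migration.

1. Harvest and pellet everything, because many immature cells are in suspension.
2. **Wash three times in 50 mL of unsupplemented RPMI.** This step matters most, as a residue of just 1 ng/mL IL-4 lowers CCR7. Do it before stimulation, since suppression starts within hours.
3. Reseed in RPMI with 10% serum, TNF-α (20 ng/mL) and GM-CSF (1000 U/mL) for 48 hours. Add neither IL-4 nor IL-13, because both reduce CCR7.
4. For new donors, keep an immature well and a TNF-α well with IL-4 restored. Support for withdrawal comes from a single laboratory, so verify it here.
5. On Friday, look for CCR7 and CD25 together. CD83 alone can hide incomplete maturation.
6. Run 8 µm inserts for five hours in RPMI with 1% human albumin, with 500–1000 ng/mL chemokine below. Deduct a separate medium-only count for every condition, because IL-4 can increase spontaneous crossing.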